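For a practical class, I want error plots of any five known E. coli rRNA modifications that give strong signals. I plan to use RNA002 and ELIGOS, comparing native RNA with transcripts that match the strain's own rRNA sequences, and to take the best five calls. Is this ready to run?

Sequence differences can masquerade as modifications, but your matched transcripts cover that.

You will also get an incomplete list, and such lists mislead when an omission is read as an absence, since a detector can overlook things that are there. Here, m6A2030 is normally called, so its disappearance suggests reduced RlmJ methylation, whereas the chemically identical m6A1618 is normally missed even in wild type. Nobody knows why, and labs' results are mixed.

However, you draw no conclusion from an omission. Any five strong sites will serve, and you can expect roughly thirty candidates. Go ahead, starting with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001. Your own output will show which sites register in your hands, so plot the strongest five.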